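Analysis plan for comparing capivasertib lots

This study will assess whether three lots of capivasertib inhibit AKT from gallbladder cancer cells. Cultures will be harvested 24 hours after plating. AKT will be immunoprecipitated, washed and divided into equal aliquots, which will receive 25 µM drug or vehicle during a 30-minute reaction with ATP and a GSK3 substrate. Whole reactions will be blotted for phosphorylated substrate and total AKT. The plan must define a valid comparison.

We will require comparable total AKT across reactions. That requirement would be unsuitable for living cells exposed to an ATP-competitive inhibitor for many hours, because they can lose AKT protein. Here the drug meets only washed, isolated kinase, so a weak AKT band indicates uneven bead dispensing, loading or transfer.

We will divide phosphorylated substrate by total AKT and report each lot relative to vehicle. Reactions whose AKT signal falls outside limits set beforehand from vehicle replicates will be repeated. A lot will pass if it reduces substrate phosphorylation beyond vehicle variation.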